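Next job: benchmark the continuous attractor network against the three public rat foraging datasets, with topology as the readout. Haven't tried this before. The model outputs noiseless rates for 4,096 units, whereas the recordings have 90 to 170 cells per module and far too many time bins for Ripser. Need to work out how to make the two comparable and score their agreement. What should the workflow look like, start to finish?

I'd turn the model output into synthetic recordings, then run everything under two time-selection rules, because either alone can decide the winner. Keeping the most active bins favors recordings, probably by catching reliable oscillation peaks, but concentrates Poisson noise. Random bins favor plain Poisson simulations.

1. Split the recordings by module. Drive the network with each rat's trajectory, matching grid spacing and orientation, and check for drift.
2. Sample as many units as the module has cells, match mean rates and field widths, and generate Poisson spikes. Add a control with all rates multiplied by one rectified sum of cosines, averaging one, at the recorded spectral peaks (typically 4 and 8 Hz). Repeat for about 20 draws.
3. Bin at 10 ms, smooth with a Gaussian of about 50 ms, keep speeds above 2.5 cm/s, z-score and retain six principal components.
4. Take every fifth bin, then keep the 15,000 most active and, separately, 15,000 at random. Reduce each to about 1,200 points by density-based downsampling, which resists outliers.
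5. Run Ripser through H2 with cosine distance, timing one run first. Look for two long H1 bars and one H2 bar.
6. Set thresholds from the longest bars in at least 200 shuffles, circularly shifting each cell independently.
7. Normalize the clouds' scales and calculate bottleneck distances separately for H1 and H2. Compare model-to-data distances with those between recording halves, matching durations, and report each module under both rules, including any reversal.

Tune on one dataset and freeze the settings for the other two. Include independent Poisson grid cells as a baseline, because they also produce a torus. If both models score equally, compare their decoded toroidal dynamics. If the oscillating control doesn't respond to selection like the recordings, try other shared rate fluctuations.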